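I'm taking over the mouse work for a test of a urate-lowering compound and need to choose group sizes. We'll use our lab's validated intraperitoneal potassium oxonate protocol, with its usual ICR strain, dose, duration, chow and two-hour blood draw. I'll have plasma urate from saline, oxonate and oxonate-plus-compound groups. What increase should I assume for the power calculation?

I'd worry if we were converting to a short gavage course. In chow-fed ICR mice, 1.5 g/kg orally twice daily for one to three days gives no detectable rise at four hours, and added inosine is one way around that. But we're injecting, under the very conditions already validated, so the established effect size is the right starting estimate. Oxonate results do vary from lab to lab, and our routine saline arm will check ours. I'll size the groups from the protocol's effect and variance and proceed without inosine.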